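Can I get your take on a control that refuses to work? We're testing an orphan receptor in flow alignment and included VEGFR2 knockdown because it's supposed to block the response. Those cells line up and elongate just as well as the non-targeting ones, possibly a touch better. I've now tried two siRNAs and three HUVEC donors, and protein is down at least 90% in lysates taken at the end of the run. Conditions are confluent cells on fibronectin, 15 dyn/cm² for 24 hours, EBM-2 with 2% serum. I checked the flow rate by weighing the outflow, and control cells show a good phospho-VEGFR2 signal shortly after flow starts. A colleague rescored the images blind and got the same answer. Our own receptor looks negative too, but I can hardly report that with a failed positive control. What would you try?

I'd try M199 as the flow medium. With two siRNAs, three donors, strong knockdown and blind scoring, your result looks real, so I wouldn't chase residual receptor. HUVECs can need VEGFR2 to align and elongate in M199 yet manage without it in EBM-2 with 2% serum, even though shear still phosphorylates it.

The reason is unknown and it may not hold in every lab, so compare non-targeting, VEGFR2 and orphan receptor siRNAs in both media, with matched donors, 2% serum and 15 dyn/cm². Grow the cells as usual, switch four hours before flow, and test whether the knockdown effect differs between media.

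Add Tie-2 knockdown as a positive control, since it should suppress both responses in either medium, but watch for slight detachment in low-serum M199. Fallbacks, once validated, are VE-cadherin or PECAM-1 knockdown with an intact monolayer, or partial Rac1 inhibition, which says less about sensing.

I'd also run one time course, scoring orientation and elongation separately at about 4, 8, 12 and 24 hours. Do it at 15 dyn/cm² and at a shear that only just aligns your controls, perhaps 5 to 10. A strong stimulus and late endpoint can hide a delay or a shifted threshold.

If your receptor is negative in both media, with comparably good knockdown and a working control, report that its depletion doesn't impair alignment under these conditions. Include the VEGFR2 data as a finding, and leave the slight improvement alone unless it holds up across donors.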